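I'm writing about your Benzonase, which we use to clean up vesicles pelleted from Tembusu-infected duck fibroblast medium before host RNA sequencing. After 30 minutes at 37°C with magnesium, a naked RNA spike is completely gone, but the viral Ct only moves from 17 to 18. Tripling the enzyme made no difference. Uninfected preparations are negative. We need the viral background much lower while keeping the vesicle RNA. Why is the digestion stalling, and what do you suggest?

The digestion has most likely finished, and what remains is viral RNA inside particles. Tembusu virions are about 50 nm and pellet with vesicles, and their envelope keeps Benzonase out. Your spike shows that the enzyme works, and the one-cycle shift suggests that only about half the viral RNA was exposed. Detergent would give access to the rest, but would sacrifice your vesicle RNA too.

I would first try heat with RNase A. Moderate heat opens flavivirus virions to digestion, while surviving vesicles shield their cargo. Add RNase A to clarified medium at 1 U/mL, then heat at 56°C for 1 hour. Spin out denatured protein at 3,000 g for 15 minutes at 4°C, collect vesicles from the supernatant, and lyse them directly in a strong denaturant to stop the RNase.

This works for West Nile virus but needs a pilot for Tembusu at your titre, and some cargo may be lost. Compare untreated, heated and heated-plus-RNase aliquots by viral Ct, plaque assay and several host RNAs, keeping normal containment.

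Otherwise, choose the fix according to what you need to sequence:

- For host mRNA, use oligo(dT) priming or poly(A) selection, since flavivirus RNA has no poly(A) tail. This is easy, although you will miss fragments without tails and get some internal priming.
- For total RNA, deplete viral sequences after extraction with antisense DNA probes tiled across the genome and RNase H, followed by DNase. For very low inputs, Cas9 depletion of the finished library is safer.
- For physically cleaner vesicles, try bottom-loaded flotation through roughly 10 to 40% iodixanol at 100,000 g for 16 to 18 hours. Virions tend to be denser than vesicles, but they overlap, so assay each fraction. Size exclusion will separate them poorly.
- If overlap remains, remove virions with beads carrying an antibody that binds Tembusu E protein, checking host RNA recovery against control beads.

Some viral RNA may also be packaged in the vesicles themselves. If it persists after virion removal, sequence depletion is your fallback.

To confirm protection, digest matched aliquots with and without 0.5% Triton X-100, including the spike in both. A large Ct rise with detergent supports membrane protection. Add a third aliquot treated with detergent and proteinase K, inhibiting the protease before adding Benzonase, in case the capsid still shields the RNA.

Before changing the purification, sequence one library shallowly, because Ct alone cannot tell you the viral share of reads. Even at 50%, doubling the depth may be the cheapest solution. Whichever route you take, process the uninfected preparations identically.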